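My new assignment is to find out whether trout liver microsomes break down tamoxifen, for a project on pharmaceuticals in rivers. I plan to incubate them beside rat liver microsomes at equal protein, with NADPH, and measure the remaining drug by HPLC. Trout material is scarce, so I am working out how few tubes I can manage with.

I must budget trout material for no-NADPH tubes. Tamoxifen's non-metabolic loss differs by tens of percentage points between human liver and hamster cell microsomes, even at equal protein. That does not tell me how trout and rat compare, and an unchecked rat control could invent or conceal trout metabolism. Separate controls are working practice, albeit untested against shared ones. For each species, percent depletion will be 100 × (parent without NADPH − parent with NADPH) / parent added. I will estimate nothing for trout until its own controls are run.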